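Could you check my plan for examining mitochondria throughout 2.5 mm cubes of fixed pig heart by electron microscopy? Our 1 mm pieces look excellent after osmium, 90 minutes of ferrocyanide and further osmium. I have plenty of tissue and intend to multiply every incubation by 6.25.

Time the ferrocyanide independently. It can remove osmium from the surface inward, and very long room-temperature baths can disintegrate tissue, although short ones can leave gradients. Safe limits are disputed. While 17–22 hours followed by more osmium can suit 2 mm brain, heart may differ.

Follow a validated protocol completely if one fits. Otherwise, give fully osmicated spares 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide, with identical later steps. Compare edge and core by electron microscopy, and pick the shortest exposure giving crisp central membranes and an intact, unfaded edge.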